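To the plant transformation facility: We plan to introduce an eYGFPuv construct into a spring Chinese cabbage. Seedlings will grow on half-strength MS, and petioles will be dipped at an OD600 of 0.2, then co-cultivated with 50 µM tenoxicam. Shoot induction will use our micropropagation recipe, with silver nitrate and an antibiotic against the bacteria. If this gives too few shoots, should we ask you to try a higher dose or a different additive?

Thank you for the details. Both of your fallbacks change what is applied while leaving its timing alone, and your protective treatment begins only once the stress has begun. When the aim is to restrain a tissue's reaction, there may be a window that closes before that point. Failure at one stage then says little about the treatment itself.

Your seedlings would reach the dip untreated, and tenoxicam probably needs to have lowered their defences by then, although the mechanism isn't established. You could spend months changing doses and compounds while already owning one that works. Your recipe adds a second handicap, since it was made for tissue that never meets Agrobacterium.

We would keep the dose and move it. Germinate the seed on 50 µM tenoxicam and leave it out of every later medium. In Chinese cabbage this yields around a third more shoots after infection, whereas adding it at co-cultivation or shoot induction yields no gain. Support for that figure is limited, so we would include solvent controls, ideally with three replicates of 50 explants. Because infection raises the NAA optimum, please also send enough seed for us to test your present NAA and several higher concentrations on inoculated petioles, with cytokinin fixed.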